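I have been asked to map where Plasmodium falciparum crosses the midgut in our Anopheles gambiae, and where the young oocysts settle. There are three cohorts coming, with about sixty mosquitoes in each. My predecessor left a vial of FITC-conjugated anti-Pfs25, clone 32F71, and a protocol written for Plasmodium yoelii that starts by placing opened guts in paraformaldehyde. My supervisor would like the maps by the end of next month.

That first step worries me. This clone apparently cannot see ookinetes after paraformaldehyde, so I could spend every cohort making empty maps. Uninfected guts would never warn me. I will first divide confirmed bloodmeal ookinetes between fixed and unfixed staining, with negative controls alongside. I cannot assume that a quick fix is harmless.

The oocyst map is the easier job. I will dissect at 56–62 hours and leave the guts whole and unfixed, titrating antibody in PBS without detergent from a starting incubation of 30 minutes at room temperature. After washing, I will record orientation and image straight away within containment.

Crossing sites need Giemsa-stained 2 µm serial sections from 28–32 hours, kept complete and oriented so that I place each ookinete once. At several hundred sections per gut, I should book the microtome now.

Homogenate smears fixed for two minutes in ice-cold acetone would stain, but they cannot give me locations.

Finally, I will spare mosquitoes for day 10. Abundant oocysts then would tell me that any blank maps were detection failures.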